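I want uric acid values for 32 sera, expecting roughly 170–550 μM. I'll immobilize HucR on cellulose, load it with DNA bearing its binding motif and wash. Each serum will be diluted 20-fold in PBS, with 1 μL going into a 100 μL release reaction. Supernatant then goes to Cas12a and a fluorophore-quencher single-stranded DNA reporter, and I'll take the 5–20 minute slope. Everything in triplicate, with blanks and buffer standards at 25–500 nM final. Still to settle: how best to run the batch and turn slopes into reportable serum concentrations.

Your sera bring proteins, nucleases and other metabolites that the buffer standards lack, and a buffer blank won't cancel their effects. The question is how much survives dilution. Twenty-fold followed by 100-fold is 2,000-fold, so the release reaction contains 0.05% serum, or roughly 35 μg/mL protein. Serum salts and colour are negligible at that level, and a constant fluorescence offset drops out of the slope. Nucleases could free bound DNA or cut the reporter, but would need to generate about a tenth of the urate signal to matter much. That is unlikely at this dilution over such short times. Urate is only weakly protein-bound, so it should be as available as it is in the standards.

The other difference could be timing. If standards and sera have different release times, or are read at different intervals after Cas12a addition, their slopes won't be comparable. A lag of several minutes could matter in a 5–20 minute window, particularly if the reporter is running down, but multichannel additions should keep it to seconds.

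Buffer calibration should work as planned. Your expected range becomes 85–275 nM, comfortably within the standards. The sera take 96 wells in triplicate, so use two plates, each with 16 sera, blanks, a full curve and a shared serum pool. Use one batch of loaded cellulose, keep it suspended while dispensing, add standards in the same 1 μL of PBS, and match release times and transfer volumes without carrying over cellulose. A spiked pool and a serum well without Cas12a are inexpensive confirmations.

Fit each linear 5–20 minute slope, subtract the blank and interpolate on that plate's curve, using a saturating fit if it bends. Multiply the release-reaction concentration in nM by two to get serum μM, so 150 nM reports as 300 μM. The Cas12a transfer needs no further correction because the standards share it. Rerun anything out of range at an adjusted dilution.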